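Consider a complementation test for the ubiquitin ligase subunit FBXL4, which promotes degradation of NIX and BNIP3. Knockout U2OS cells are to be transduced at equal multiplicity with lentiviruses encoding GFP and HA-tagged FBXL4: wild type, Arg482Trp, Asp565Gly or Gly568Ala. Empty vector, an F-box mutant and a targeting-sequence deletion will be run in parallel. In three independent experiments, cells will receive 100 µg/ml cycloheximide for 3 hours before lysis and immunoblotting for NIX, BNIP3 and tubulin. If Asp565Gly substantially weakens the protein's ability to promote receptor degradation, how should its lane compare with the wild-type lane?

The Asp565Gly lane should show stronger NIX and BNIP3 bands than the wild-type lane, relative to tubulin. Wild-type FBXL4 restores degradation, keeping both receptors low and clearing more of them during the three hours without synthesis. A weakened variant lets them accumulate and persist.

Equal multiplicity does not guarantee equal FBXL4 protein, and a missense change can destabilise it. Could that upset the comparison? Having less Asp565Gly protein would also leave more NIX and BNIP3, so it would push in the same direction. To hide the defect, the variant would need to be considerably more abundant than wild type, which is unlikely from the same vector at the same dose. Abundance matters when explaining why a variant rescues poorly, and probing for HA would help to distinguish too little protein from less activity per molecule.

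The prediction holds either way. Asp565Gly should give receptor bands between those of wild type and empty vector, approaching the empty-vector and F-box mutant lanes if the loss of function is severe.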